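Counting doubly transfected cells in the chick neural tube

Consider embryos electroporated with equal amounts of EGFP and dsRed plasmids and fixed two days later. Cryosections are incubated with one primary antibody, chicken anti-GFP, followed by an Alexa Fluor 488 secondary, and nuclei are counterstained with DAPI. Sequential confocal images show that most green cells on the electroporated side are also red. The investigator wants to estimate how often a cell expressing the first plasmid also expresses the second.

The staining mixture contains no anti-RFP, so the red channel records the fluorescence of dsRed itself. This determines how the overlap should be read. When both reporters are immunostained, certain rabbit anti-RFP antibodies can attach to EGFP, making cells that contain only EGFP appear to contain both proteins. Even almost total overlap then needs support from an EGFP-only control or from native dsRed. Here the measurement already rests on native dsRed, and the standard count is appropriate.

Use the unelectroporated side of the tube to establish background in each channel, and hold acquisition settings constant. Identify individual cells by their nuclei, checking adjacent optical planes so that two stacked cells are not scored as one. Mark the green cells first, and then record whether each exceeds the red threshold. Divide the double-positive count by the green count, pooling sections to obtain one value per embryo.

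Report this fraction as detectable co-expression. Unamplified dsRed may be missed in weakly expressing cells, so the estimate may be somewhat low.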